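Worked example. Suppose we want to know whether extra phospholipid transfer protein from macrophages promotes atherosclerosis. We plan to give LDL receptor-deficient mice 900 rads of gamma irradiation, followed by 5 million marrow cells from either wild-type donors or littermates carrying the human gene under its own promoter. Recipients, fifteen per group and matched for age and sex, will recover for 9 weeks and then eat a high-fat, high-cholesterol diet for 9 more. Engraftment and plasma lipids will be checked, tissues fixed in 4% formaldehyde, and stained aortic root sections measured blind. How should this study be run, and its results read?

Let's list what separates our groups. Both get the same irradiation, recovery and diet, and littermate donors match the genetic background. Those effects should cancel, provided engraftment is similar. Both also retain the mouse gene, so we are testing extra protein.

Could marrow deliver the transgene to lesion smooth muscle or endothelium? That error would not cancel, since only one group carries it. However, those cells arise overwhelmingly from the recipient's vessel wall, while donor macrophages dominate lesions at this stage. Rare donor-derived vascular cells would need an implausibly large effect to change our reading.

We should also remember that the protein is secreted, so it can raise plasma transfer activity and lower HDL. That would be part of the effect we are testing, though it limits claims about where the protein acts.

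We can therefore run the study as planned, confirming comparable chimerism, measuring plasma transfer activity alongside lipoproteins, and comparing mean lesion area per mouse at matched root levels. Larger lesions with transgenic marrow would show that extra protein from marrow-derived cells, most plausibly macrophages, promotes atherosclerosis, whether locally or through plasma. Similar lesions despite confirmed expression would argue against a large effect.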